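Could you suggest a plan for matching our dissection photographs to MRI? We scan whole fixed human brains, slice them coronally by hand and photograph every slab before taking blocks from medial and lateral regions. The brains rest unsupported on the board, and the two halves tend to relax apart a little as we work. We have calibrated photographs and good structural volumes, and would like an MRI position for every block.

Your remark about the halves relaxing apart is the important one. They probably also creep forward or backward independently, so even a flat face may belong to two MRI depths. Fitting it as one smooth sheet would particularly misplace your medial blocks.

1. Segment the scan into left and right 3D masks, and run a complete registration with each.
2. In each run, compare the grayscale photograph with MRI at matched resolution using MIND, a descriptor of neighborhood similarity. Proceed through rigid, 3D affine and in-plane fits, the last using roughly 32 control points.
3. Finish by moving those points within and through the plane in one optimization, since in-plane warping alone disguises depth errors. Expect some to need 6 to 7 mm of depth, and avoid a 3 mm ceiling.
4. Join the mappings with T = wT_left + (1 − w)T_right. Try a smooth midline ramp in w from one to zero, adjusted until the callosum aligns and nothing folds.

The benefit of joining them has been judged only by eye. Review gray-white contours on both sides and centrally, and quantify your error with separate landmarks.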